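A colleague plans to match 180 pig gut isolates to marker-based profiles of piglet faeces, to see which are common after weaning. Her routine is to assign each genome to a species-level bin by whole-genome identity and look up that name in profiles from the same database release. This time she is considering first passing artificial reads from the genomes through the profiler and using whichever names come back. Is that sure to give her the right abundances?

No. It predicts what the profiler will call her isolates, but its benefit to downstream results has not been established, and it does not prove species membership.

Her routine lookup does carry a risk. In human gut collections, a marker-based profiler can consistently file one bin's genomes under another name despite matching releases, producing false absences or borrowed abundances. The evidence is thin and comes from one MetaPhlAn4 database, so in pigs this is a possibility to test.

She should simulate reads from a random handful of genomes in each bin and from every genome below her identity cutoff, then profile them one at a time with the piglet samples' software version, database and settings. Agreement leaves a name alone, and a unanimous alternative replaces it throughout the bin, although sampling may overlook a few exceptions. For mixed answers, the first thing to try is profiling all members and checking contamination before deciding on each.

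Below-cutoff genomes get the profiler's name, and those that neither method names are excluded. An identity-labelled isolate that its own reads fail to reveal gets an unknown abundance, never zero.

She should spend the modest computing time, cover every bin, and join on the reported names.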